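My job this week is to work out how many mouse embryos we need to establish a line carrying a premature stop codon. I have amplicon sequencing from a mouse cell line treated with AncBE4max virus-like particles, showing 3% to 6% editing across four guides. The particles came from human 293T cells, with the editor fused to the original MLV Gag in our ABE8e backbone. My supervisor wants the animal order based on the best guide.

I should test a fusion with human-optimized Gag codons before calculating animal numbers. Human is the right choice because the producers translate it. Native Gag can restrict editor supply even in a backbone that suits ABE8e, so these percentages could be severalfold too pessimistic. I will preserve the protein sequence and helper, prepare both versions together, and compare editor per p30 and editing at matched doses. If both improve, I will switch. The order should then rest on a small embryo pilot, since embryo editing may stay low despite better loading.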